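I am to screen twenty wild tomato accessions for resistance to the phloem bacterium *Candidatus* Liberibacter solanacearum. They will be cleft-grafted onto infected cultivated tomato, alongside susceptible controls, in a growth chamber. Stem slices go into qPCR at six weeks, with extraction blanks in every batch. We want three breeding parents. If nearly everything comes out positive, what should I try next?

Most people would suspect contaminated reagents, but the blanks would expose those.

What bothers me is that each test piece shares a fluid supply with a heavy producer of the thing measured. A durable product can drift over and make an idle neighbour look busy. Immunologists meet this when loading cells into tiny open capture particles: antibody crosses the common liquid, and cells that secrete nothing score as secretors.

My producer is the rootstock and my common liquid is sap. Since qPCR detects dead arrivals too, I could lose the very parents I want. Citrus scions on Liberibacter-infected stocks can have positive stems right to the tip, occasionally at susceptible levels, with negative leaves and no budwood transmission, probably through such import. I only suspect it in tomato, but I won't rely on higher sampling or a stricter cutoff.

So no accession gets dropped on stem Ct. I'll confirm that the stocks are infected and repeatedly test midribs and young leaves separately. I'll graft shoot tips onto healthy susceptible tomato in the chamber and test the recipients' own leaves. Last, I'll cut the scions back and test their regrowth, letting the controls set the waiting times. Reproducible leaf infection or control-like transmission means rejection. Accessions that pass all three tests while controls turn positive stay on my list.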